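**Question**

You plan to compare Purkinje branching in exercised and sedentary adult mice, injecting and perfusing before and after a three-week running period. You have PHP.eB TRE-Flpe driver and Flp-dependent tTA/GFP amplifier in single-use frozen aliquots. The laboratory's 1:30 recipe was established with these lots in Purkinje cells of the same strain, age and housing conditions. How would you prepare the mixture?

**Model answer**

Repeated thawing is no concern, because each aliquot is used once.

Inheriting a dose can hide a response when the new target has a higher threshold, much as dilute hydrogen probably fails to activate some hydrogenases in a gel stain. Thus hippocampal recipes supply Purkinje cells with 30–300 times too little driver. But that requires a change of target, and this recipe was set on the same cells with the same stocks.

Use the established 1:30. With equal titres, combine 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl diluent. This keeps the amplifier concentrated, which matters because activation depends nonlinearly on genomes per cell. Inject 250 nl in both groups.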